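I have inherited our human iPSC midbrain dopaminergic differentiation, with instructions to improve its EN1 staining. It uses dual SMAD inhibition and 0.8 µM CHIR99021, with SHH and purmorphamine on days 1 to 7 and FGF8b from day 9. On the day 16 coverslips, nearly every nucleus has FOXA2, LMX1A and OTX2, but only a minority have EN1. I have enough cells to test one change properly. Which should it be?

I should keep 2 µM purmorphamine in the medium from day 1 through day 16. My instinct was to add FGF8, since all that FOXA2 suggests Hedgehog has done its work. But FOXA2, LMX1A and OTX2 spread before midbrain identity is complete. Continued stimulation can raise the EN1 fraction markedly while those three stay flat, and FGF8 adjustments alone may not rescue it.

I will split three independent differentiations between day 7 withdrawal and continuous purmorphamine, matching SHH protein, CHIR, FGF8b and harvest day. My score will be EN1/LMX1A double-positive cells divided by all nuclei. It has to come from staining, because extra transcript could come from cells that were already positive.

I will adopt whichever schedule consistently scores higher while preserving FOXA2 and OTX2. Anterior hindbrain also expresses EN1, so I need OTX2 in the same cells, with low GBX2 and KROX20.

The evidence for extension is limited and its mechanism untested, so our line must decide. If nothing improves, I will turn to CHIR next.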